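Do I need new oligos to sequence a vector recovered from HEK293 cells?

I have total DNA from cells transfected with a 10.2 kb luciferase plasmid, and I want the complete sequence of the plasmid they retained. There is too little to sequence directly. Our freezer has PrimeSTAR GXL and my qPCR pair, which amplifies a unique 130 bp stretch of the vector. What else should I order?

Your qPCR pair may be all you need. On a circle this size, GXL makes both the little amplicon and the entire plasmid plus 130 bp. Competition costs surprisingly little: yield is only slightly below that of outward primers, which would conceal the bases they bind. Run 30 cycles with 2-minute extensions at 68°C, longer if necessary, and sequence the band near 10.3 kb. Trim the oligo ends and read both primer sites from their second, internal copies. Oligo sequence might carry into those copies, so confirm mixed bases there separately.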